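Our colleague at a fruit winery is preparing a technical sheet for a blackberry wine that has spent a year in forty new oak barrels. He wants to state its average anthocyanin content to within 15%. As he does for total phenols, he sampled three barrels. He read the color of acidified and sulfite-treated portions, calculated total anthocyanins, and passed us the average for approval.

Three barrels may be far too few. In year-old grape wine, this subtraction can give a coefficient of variation (CV) of 30–50% among matched barrels, roughly tenfold that of phenols. Blackberry wine may differ, so he should measure its CV across more barrels.

He should also run those samples by HPLC or the pH-differential assay before committing to extensive sampling. Sparse grape wine evidence suggests CVs of 3–10%, for unknown reasons. He can then solve n = (t × CV/15)², with the 95% t value for n − 1 degrees of freedom. A 10% CV needs five barrels, while 40% needs thirty.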